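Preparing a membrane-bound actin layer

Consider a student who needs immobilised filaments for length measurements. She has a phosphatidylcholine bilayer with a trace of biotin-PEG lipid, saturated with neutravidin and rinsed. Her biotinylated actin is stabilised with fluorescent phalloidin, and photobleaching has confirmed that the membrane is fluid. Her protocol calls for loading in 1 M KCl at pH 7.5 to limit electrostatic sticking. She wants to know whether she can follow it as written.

High salt impairs loading when filaments depend on electrostatic attraction to reach the linker, as negatively charged actin does with positively charged avidin. This student's linker is neutravidin, which carries little net charge and captures filaments at both 50 mM and 1 M KCl. She can therefore follow her protocol. She should add 10–100 nM actin, allow ten minutes per addition until coverage levels off, and rinse in loading buffer. Stationary lines in TIRF indicate attachment, and the usual biotin-blocked control tests whether that attachment is specific.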